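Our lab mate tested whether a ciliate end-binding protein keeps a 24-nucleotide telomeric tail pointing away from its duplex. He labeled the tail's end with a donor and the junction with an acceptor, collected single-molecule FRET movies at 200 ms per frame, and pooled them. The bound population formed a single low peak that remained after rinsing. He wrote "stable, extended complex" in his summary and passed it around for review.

The rinse supports stable binding, but extension remains untested. The tip could be touching the duplex away from his only acceptor. FRET depends so steeply on distance that about 2 nm separates efficiencies of 0.4 and 0.9, so a small relocation of that dye could change the picture.

Above all, he should compare acceptors at the junction and approximately four and eight base pairs inward, with the same tip donor and conditions. Each needs bare and bound baselines. He should shorten frames to 100 ms or less, inspect hundreds of traces, report the dynamic fraction, and compare dynamic traces across positions. The widest reproducible range marks the best construct for kinetics.

Excursions count as motion of the complex if they survive washout, do not depend on protein concentration, and occur while binding resists competitor DNA. Evidence for the placement effect comes from a single system, so he may find none. For now, his summary should say that no close approach between the labels was detected at 200 ms resolution and that looping elsewhere remains possible.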